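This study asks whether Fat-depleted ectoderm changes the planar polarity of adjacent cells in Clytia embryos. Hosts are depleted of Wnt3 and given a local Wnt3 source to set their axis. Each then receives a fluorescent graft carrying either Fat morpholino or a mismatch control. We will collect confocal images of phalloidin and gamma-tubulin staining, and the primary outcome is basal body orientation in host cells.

Restrict the primary analysis to grafts shown to be fully integrated in three dimensions. A poorly healed graft can become an aboral pole and turn distant host cells regardless of its morpholino, so pooling all survivors could credit Fat with an effect of surgery.

A scorer will inspect actin side views of uncompressed embryos before seeing basal bodies. Protrusion, a rosette, or a smooth boundary encircled by elongated cells, judged against ungrafted tissue, will send an embryo to a separate analysis. We will report that fraction for both treatments.

Angles will be atan2(Δy, Δx) from apical centroid to basal body, with offsets under 1 µm tallied as unpolarised. Each embryo will contribute circular means and spreads for the graft and its oral, lateral and aboral surroundings.

Aboral reversal with normal oral and lateral neighbours would resemble core polarity knockdown, whereas radial reorientation would suggest faulty integration. We will record distance to the Wnt3 source and treat nearby negatives as uninformative. Because evidence for these signatures is thin, any effect will be checked in mosaics injected at about the 16-cell stage.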